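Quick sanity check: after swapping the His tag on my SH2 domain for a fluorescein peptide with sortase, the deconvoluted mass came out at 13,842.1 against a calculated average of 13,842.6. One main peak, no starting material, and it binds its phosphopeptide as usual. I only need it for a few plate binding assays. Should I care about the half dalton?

No, that's a good match. Half a dalton at 13.8 kDa is about 36 ppm, and a deconvoluted average mass within about 1 Da is normal for routine intact protein measurements. Calibration and deconvolution settings can easily account for the difference.

With one main peak, no starting material and normal binding, you're ready for the plate assays. Just make sure the free fluorescein peptide is gone, since it adds background and may not show in the deconvoluted mass range. Keep the buffer around pH 7.5 to 8, where fluorescein is bright.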